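Substances that arrive with a sample can obstruct its detection, and loading more delivers more of them. Rapid Nanopore library preparation can worsen when extra DNA extract is added, because one common elution buffer reportedly inhibits it, possibly through azide. Limiting the volume or exchanging the buffer is the recommended response.

Similarly, concentrated diatom culture medium can test negative for a sugar polymer that it contains. Other polymers concentrated with it possibly block the detecting enzymes, and the signal emerges after chromatographic purification. Neither problem is solved by supplying more crude material.

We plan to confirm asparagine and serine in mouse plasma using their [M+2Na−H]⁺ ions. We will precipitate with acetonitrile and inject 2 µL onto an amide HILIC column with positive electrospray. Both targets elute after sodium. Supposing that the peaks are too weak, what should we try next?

A larger injection would bring more sodium, our counterpart of the buffer and unwanted polymers. Its broad band suppresses ionization, so the targets could remain hidden. Unlike those interferents, some sodium is needed to make our ions.

Even so, removing over 90% can strengthen these adducts for polar amino acids eluting after it. Suppression is probably the greater limitation, though evidence is sparse. Only the earliest, least polar amino acids are known to lose area.

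1. Pass the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, keeping the flow-through.
2. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide.
3. Pool, dry and reconstitute in 100 µL of 90% acetonitrile.
4. Compare absolute adduct areas with matched, precipitated-only extracts.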